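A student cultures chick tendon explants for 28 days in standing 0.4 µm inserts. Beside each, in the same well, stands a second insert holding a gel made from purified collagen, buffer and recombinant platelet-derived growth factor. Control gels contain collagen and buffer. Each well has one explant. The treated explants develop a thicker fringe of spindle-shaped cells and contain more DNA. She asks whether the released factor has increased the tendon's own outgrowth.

Compare treated and control explants directly, and count the fringe as tendon outgrowth.

Question 1. When would such a fringe have an uncertain origin?

Its origin would be uncertain if the adjacent gel held fibroblasts or other motile cells for weeks. These can turn up in a neighboring insert despite fine membranes, where they resemble native outgrowth. Support for this is limited and findings are mixed across labs, so if you use a living source, check the recipient for a marker unique to it.

Question 2. Does this student need that check?

She does not, because her gels consist of purified protein and buffer. The explant is the only source of cells in each well, so neither the long culture nor the shared floor casts doubt on where the fringe arose.

Question 3. How should she analyze and describe the result?

She should compare fringe area and DNA between groups, using wells as replicates and accounting for the donor chick. A clear increase supports the conclusion that the factor-loaded gel promoted the tendon's own outgrowth.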